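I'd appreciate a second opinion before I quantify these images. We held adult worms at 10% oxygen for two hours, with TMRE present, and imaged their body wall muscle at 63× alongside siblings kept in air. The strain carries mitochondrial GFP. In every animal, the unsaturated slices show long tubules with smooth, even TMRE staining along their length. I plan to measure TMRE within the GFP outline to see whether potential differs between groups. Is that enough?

Yes, your plan suits these images. The measurement becomes misleading when hypoxia produces mitochondrial protein aggregates, as many hours of near-anoxia can. TMRE stains those as bright puncta, which add signal and can disguise a loss of potential. You describe evenly stained tubules in every animal, at a magnification that would reveal such spots. There is nothing to exclude, so measure the whole mitochondrial outline.

Begin by subtracting a constant background measured in matched worms without dye. Build the mask from GFP, as you intended, because that keeps weakly polarized mitochondria in the measurement. Apply the same segmentation settings to both groups and read TMRE intensity from the individual slices that are in focus.

Summarize each worm with one value, divide by the average for siblings kept in air that day, and compare the groups with the animal as your unit. Include the usual FCCP control to show that the fluorescence responds to uncoupling. You can then interpret a dimmer signal as lower membrane potential in the normal way.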